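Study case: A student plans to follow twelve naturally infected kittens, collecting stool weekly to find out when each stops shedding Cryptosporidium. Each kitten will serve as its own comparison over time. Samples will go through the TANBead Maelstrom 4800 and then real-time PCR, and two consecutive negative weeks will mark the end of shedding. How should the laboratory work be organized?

Question 1. What must be checked before a week counts as negative?

Answer. Inhibition must be checked, since direct extracts can run about six cycles late and make shedding seem to end early. Repeated sampling does not remove this problem. Spike target DNA equally into water controls and reactions with 2 µL from about ten negative extracts. A lag beyond three cycles from the water mean is strong.

Question 2. What should the student try if the lag is strong?

Answer. She should wash one of two matched 100 mg aliquots, including known positives. In a fume hood, it gets 1 mL of 2:1 chloroform:methanol, 30 seconds of vigorous mixing, and 10 seconds of vortexing. She spins it at 2,000 rpm for 5 minutes, discards both liquids, dries the solids at 40°C for 10 minutes, and extracts both aliquots.

Question 3. How should she decide whether to switch?

Answer. Washing normally keeps positives and removes three to four cycles of lag, leaving enough that spike checks must continue. She should use it at every time point if the lag shrinks and all unspiked positives amplify at least as early.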